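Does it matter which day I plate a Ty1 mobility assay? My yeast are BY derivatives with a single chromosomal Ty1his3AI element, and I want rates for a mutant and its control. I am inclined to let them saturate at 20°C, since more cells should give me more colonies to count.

Yes, it matters. Although you might expect His+ cells simply to accumulate, early stationary cultures can yield apparent rates about six times lower than mid-exponential ones. Regrowing them overnight at 30°C can also cut the His+ fraction. Nobody has established why, or which phase better reflects true insertion rates.

Begin at 5,000 cells/mL and harvest in mid-exponential phase, after roughly two days in rich medium at 20°C. Wait for a slower strain to reach the same density. Plate immediately, and get your extra colonies by collecting more culture.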